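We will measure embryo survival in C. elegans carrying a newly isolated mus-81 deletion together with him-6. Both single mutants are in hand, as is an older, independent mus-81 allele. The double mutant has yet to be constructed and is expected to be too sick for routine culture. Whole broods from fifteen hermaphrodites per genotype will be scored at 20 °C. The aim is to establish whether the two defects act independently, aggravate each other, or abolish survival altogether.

**Strains.** After at least four outcrosses, we will build mus-81/hT2; him-6 with GFP-marked hT2 and freeze it promptly. Balancing the sicker mutation, him-6, over nT1 is the natural choice, but it can make this genotype appear wholly lethal even after the balancer has segregated away. Larger samples would not correct that.

**Outcome.** We will record the fraction of eggs hatching from non-green hermaphrodites picked as L4s from green mothers. Later generations will be excluded because their viability varies.

**Comparison.** Independence predicts the product of the two single-mutant fractions. A value clearly below this but above zero will be classed as a synthetic reduction.

**Verification.** We will attempt several generations of unbalanced growth, genotype the survivors, and repeat the assay with the older allele. These checks matter because evidence for the balancer effect is narrow and hT2 is not guaranteed to be neutral.

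**If no eggs hatch.** We will name the balancer as a possible contributor and withhold any claim of complete lethality until homozygotes from another balancer or unbalanced parents agree. Conflicting routes will both be reported.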